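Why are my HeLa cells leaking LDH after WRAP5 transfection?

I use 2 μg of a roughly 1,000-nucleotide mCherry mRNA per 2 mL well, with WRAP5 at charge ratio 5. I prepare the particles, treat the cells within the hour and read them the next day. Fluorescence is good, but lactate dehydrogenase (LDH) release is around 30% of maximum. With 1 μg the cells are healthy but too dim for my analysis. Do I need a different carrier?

Before switching, try storing the assembled particles at 4 °C for about a month. Mixing just before use seems safest, but composition alone does not fix toxicity. WRAP5 particles kept for one to three months can cause much less leakage and still express well. Free peptide may gradually join the particles or stick to the tube, although neither explanation has been tested.

Lowering the dose would be the first choice, but you have ruled that out, so proceed as follows.

1. Calculate nanomoles of peptide as 3 × micrograms of mRNA × charge ratio ÷ positive charges per peptide. WRAP5 has five charges, so each of your wells needs 6 nmol.
2. Bring peptide and mRNA to equal volumes in 5% glucose. Pipette the mRNA into the peptide, wait 30 minutes and sonicate for five minutes.
3. Refrigerate the mixture for a month. Nobody knows whether less time would do. Save unmixed peptide and frozen mRNA for a fresh control.
4. Before use, check by dynamic light scattering for diameters of 50–90 nm and polydispersity around 0.4 or below. If the sample is heterogeneous, sonicate for five minutes and recheck.
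5. Apply aged and fresh particles to wells on one plate for four hours without serum, which would nearly abolish expression. Then add serum to 10%.
6. Measure mCherry and LDH at 24 hours. Percent toxicity is 100 × (treated − untreated) ÷ (fully lysed − untreated). If you blot, use one membrane, because separately normalized blots cannot establish equal potency.

Adopt the aged batch if it is less toxic, ideally well below 20%, and bright enough. If leakage and fluorescence both vanish, suspect lost material.

The evidence is thin and covers one peptide, HeLa cells and a short reporter, so let your own plate tell you how large the benefit is. Retest for other peptides, cells or longer transcripts, and do not apply this to lipid particles.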